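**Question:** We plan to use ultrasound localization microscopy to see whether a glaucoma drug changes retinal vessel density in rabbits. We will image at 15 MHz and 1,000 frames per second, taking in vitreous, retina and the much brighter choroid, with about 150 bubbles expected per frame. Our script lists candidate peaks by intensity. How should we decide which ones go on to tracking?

**Best answer:** Your candidates are ranked by strength, and the ones you care about are weak. Any firm cutoff suited to typical signals puts nearly all its mistakes in the weakest class. Immunologists meet this with Thetis cells in young mice: one subset makes so little of the standard identifying marker that requiring it loses many real members of that subset.

Your weak class is the retinal bubbles. If you cut the list at a fixed length, choroidal bubbles, clutter and noise will probably take the places. Retinal density could read zero with or without the drug.

So don't choose a per-frame cap from your expected count. Even 200 can erase the retina. If you ever get a capped map without it, rerun uncapped, changing nothing else, and look for coherent vessels above the vitreous background before blaming perfusion.

That rerun admits too many false localizations for measurement, so clean the data first. Register the frames, apply singular value decomposition filtering over about 800 frames, and add a high-pass near 50 Hz if tissue remains, going lower for axial flow under 2.5 mm/s. Subtract the standard deviation of the vitreous intensity throughout, and separate flow toward and away from the probe. Then localize without any cap that frames routinely reach, keep tracks of at least 10 frames, and confirm that the vitreous is nearly empty.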